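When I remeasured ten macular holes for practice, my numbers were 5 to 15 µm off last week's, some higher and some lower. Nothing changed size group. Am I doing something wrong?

No, that is good repeatability for manual calipers. On a typical macular cube, one pixel spans roughly 6 to 12 µm horizontally, so you are landing within a pixel or two of last week's positions on an edge that is slightly fuzzy anyway. Differences in both directions also suggest that your technique isn't drifting.

Go ahead with your real measurements, using the same magnification and the same rule for choosing the slice and placing the calipers. Note the slice number and save a screenshot each time, which makes any later query easy to settle. If a hole falls within about 15 µm of a size boundary, such as 250 or 400 µm, measure it twice and use the mean, since that is where a small difference could change the group.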